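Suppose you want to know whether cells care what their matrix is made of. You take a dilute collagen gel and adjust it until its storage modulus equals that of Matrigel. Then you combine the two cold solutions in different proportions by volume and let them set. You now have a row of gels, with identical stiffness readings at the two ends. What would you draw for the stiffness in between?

Most of you drew a flat line. Instead, draw it level to about a quarter Matrigel, sagging below both ends from half to three quarters, then recovering. You have watered down two networks, and each weakens faster than its concentration falls. Half the collagen gives only a quarter to an eighth of its stiffness. Its fibrils lose connections, and filling the gaps does not repay that loss. This curve has seen little testing across materials, so measure every blend in triplicate. Wherever it sags, you cannot credit cell behaviour to composition alone.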